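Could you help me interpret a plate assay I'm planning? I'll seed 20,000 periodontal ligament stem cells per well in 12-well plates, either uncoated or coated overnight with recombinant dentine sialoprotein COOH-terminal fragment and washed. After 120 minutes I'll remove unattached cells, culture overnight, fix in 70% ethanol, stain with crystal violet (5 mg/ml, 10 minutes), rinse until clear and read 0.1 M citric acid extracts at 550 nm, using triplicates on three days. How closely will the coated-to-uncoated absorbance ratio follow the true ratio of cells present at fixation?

Crystal violet binds cellular protein and nucleic acid, so the absorbance should be roughly proportional to cell number. At about 5,000 cells per square centimetre, your wells will be well below confluence, where that relationship works best.

The ratio could mislead if the coating itself held much dye, which is conceivable for an acidic protein and a cationic stain. However, a washed coat is about a molecular layer, roughly a microgram per well or less, against several micrograms of protein and nucleic acid in the cells. Both surfaces will also adsorb protein overnight from serum-containing medium, narrowing the difference. Better spreading on the coat could alter staining per cell, but extraction measures total dye regardless of area, and overnight culture lets both groups spread.

The absorbance ratio should therefore follow the cell ratio closely, to within roughly 10–20% as a working estimate. Subtract the usual cell-free stained blanks for each surface, and you can read it as the relative number of cells present at fixation.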